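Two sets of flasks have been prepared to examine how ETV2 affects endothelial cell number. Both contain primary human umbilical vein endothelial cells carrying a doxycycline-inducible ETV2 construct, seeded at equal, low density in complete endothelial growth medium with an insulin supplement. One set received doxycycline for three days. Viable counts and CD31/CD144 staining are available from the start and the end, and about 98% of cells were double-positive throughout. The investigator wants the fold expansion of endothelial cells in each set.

The calculation follows from the ways in which a double-positive cell can reach the final sample.

1. Let N be the starting viable count and f the starting double-positive fraction. The flask begins with Nf endothelial cells and N(1 − f) other cells.
2. Let g be the net multiplication of existing endothelial cells, and let c be the number of new endothelial cells produced per other starting cell. The final endothelial count is E = Nfg + N(1 − f)c.
3. In a pluripotent culture, f is essentially zero, so everything depends on conversion. That is where medium choice becomes a trap. With ETV2 as the sole driver, insulin lowers purity and Advanced DMEM/F12 performs poorly. Such cultures should be induced near confluence in plain DMEM/F12 with doxycycline, at the cost of net growth.
4. These flasks started with umbilical vein endothelial cells, and f is about 0.98. There is no pluripotent population awaiting conversion, and the second term is negligible. The expression reduces to E ≈ Nfg.
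5. The final measurements give E = Hp, where H is the viable harvest and p is its double-positive fraction. Therefore g ≈ Hp/(Nf).
6. Since p and f are practically equal, g ≈ H/N. Ordinary fold expansion is the right answer, and the number of net population doublings is log₂(H/N).

The investigator should calculate H/N for each flask and divide the treated value by its matched untreated value. Independent cultures provide the uncertainty, and cells lacking the construct can show whether doxycycline itself affects the count.

The complete medium and low seeding density should stay. Plain medium would starve these cells, while confluence would restrict the growth being measured. The result describes the net balance of division and death in this medium. The high marker fraction was present from the outset and should not be credited to ETV2.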